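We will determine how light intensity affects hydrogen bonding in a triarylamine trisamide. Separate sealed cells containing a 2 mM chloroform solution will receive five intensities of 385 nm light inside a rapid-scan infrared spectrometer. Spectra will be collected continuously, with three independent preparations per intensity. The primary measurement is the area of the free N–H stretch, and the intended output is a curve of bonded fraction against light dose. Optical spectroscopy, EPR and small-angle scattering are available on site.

The dose curve will be presented as an upper boundary on bonding. Illumination generates radical cations, and a few percent of these can change the spectra of several times as many molecules, probably through mixed-valence aggregates. Since oxidation also depends on dose, a smooth, reproducible trend could arise without additional hydrogen bonds.

Each cell will be scanned immediately before exposure. An unlit partner will match its age and thermal history to reveal spontaneous assembly.

Apparent bonding will be calculated as α = 1 − A/(cℓε). Here A denotes integrated absorbance near 3433 cm⁻¹, c total molecular concentration, ℓ optical path, and ε integrated absorptivity per mole of dissociated neutral molecules.

We will track the stack pair at 3290 and 1655 cm⁻¹ separately from the oxidation pair at 3200 and 1566 cm⁻¹. Both processes consume the free N–H and carbonyl bands, so red-shifted absorption will never be pooled into one bonded signal.

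At every intensity, normalised N–H depletion will be plotted with the 1566 cm⁻¹ band, the 820 nm absorption and EPR radical content referenced to TEMPO, using identically exposed samples. Shared kinetics will indicate that oxidation may explain the depletion. This also tests the assignments for our compound, since existing support is narrow and largely kinetic. Radical percentages will not be subtracted, because they omit perturbed neutral molecules.

Each condition will be reported with its estimated dark bonding, maximum illuminated bonding, maximum increase and radical content. Differences between these maxima will not be interpreted as differences in true bonding.

A conclusion of light-driven hydrogen-bonded assembly will require growth of both stack bands beyond the unlit partner and corroborating scattering, acquired promptly to limit radical decay. Otherwise, we will state that an increase was not established, while acknowledging that scattering can miss small aggregates.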